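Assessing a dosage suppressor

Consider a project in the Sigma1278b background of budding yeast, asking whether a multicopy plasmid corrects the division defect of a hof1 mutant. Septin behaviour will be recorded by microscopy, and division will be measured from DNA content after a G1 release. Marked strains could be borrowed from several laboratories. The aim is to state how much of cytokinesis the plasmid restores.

Run synchronized cytometry on the very strain you film, with wild-type and mutant-only controls confirmed to share its BUD4 allele. Pooling borrowed strains can conceal a difference. In W303 overexpressing DMA2, hyperactive Tem1 restores septin clearance and growth with truncated or repaired BUD4, but fully restores division by cytometry only with the truncation. That dependence is not established for Sigma1278b or hof1, so matching here is simply an inexpensive precaution. If the 1C peak returns normally with the plasmid and not with empty vector, report rescue in this background and construct no further strains.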